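When does a blank reading mean that nothing can happen? In the fruit fly gut, the standard reporter for the signal Notch lights up strongly signalling cells and leaves stem cells dark. Yet the stem cells do signal, weakly, and a more sensitive reporter reveals it.

Now take CORVET, a yeast protein complex that ties membranes together. Give it artificial vesicles designed for its less demanding relative, HOPS, and it seems dead. Keep the full lipid mixture but supply five to ten times more of one signalling lipid, and it works. Both tests suit a ready responder, and turn a difference of degree into yes or no.

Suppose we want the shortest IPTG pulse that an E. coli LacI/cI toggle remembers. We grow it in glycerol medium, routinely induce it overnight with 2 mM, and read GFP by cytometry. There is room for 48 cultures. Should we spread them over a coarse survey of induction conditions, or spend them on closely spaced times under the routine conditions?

Notice that the second design inherits its strength of input from an undemanding use. Anything needing a harder push will then register as nothing. Overnight induction is our HOPS, or our brightly signalling cell, and the brief pulse is the case that gets missed. We could obtain a precise minimum that is severalfold too long, and perhaps blame slow protein dilution. A better reporter, as in the fly, cannot rescue cells that never switched. As with CORVET, we must supply more.

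So take the survey, and vary concentration and duration together, because the minimum depends on both. This toggle can need hours at 2 mM yet switch about half its cells in 30 minutes at 10 mM, probably because LacI is inactivated faster. Test 2, 5, 10 and 20 mM for 15, 30, 60 and 240 minutes. Check growth, wash twice, and count switched cells several doublings later. Then refine the timing near the boundary, and report each minimum with its dose.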